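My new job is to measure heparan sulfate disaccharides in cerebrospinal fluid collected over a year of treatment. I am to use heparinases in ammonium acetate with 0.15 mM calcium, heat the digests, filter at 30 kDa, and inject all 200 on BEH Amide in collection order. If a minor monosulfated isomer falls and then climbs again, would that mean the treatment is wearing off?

The latest specimens will meet a column that has already received all the others, buffer included. Whenever reaction ingredients slip through cleanup, they can slowly alter the measuring system and create a trend of their own.

Here calcium slips through. It is probably behind the quick loss of BEH Amide resolution described for such digests, though the evidence is thin. A neighbouring isomer spreading into my small peak would raise it late in the run. I couldn't distinguish that from relapse.

So I need EDTA for the column's sake, however well heat kills the enzymes. I'll add it to 2.5 mM after digestion and before heating, and use regenerated cellulose filters to avoid the polymers that polyethersulfone and polypropylene plates can leach. I'll also shuffle the injection order, and trust a rebound only if an identically treated pool stays resolved throughout.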